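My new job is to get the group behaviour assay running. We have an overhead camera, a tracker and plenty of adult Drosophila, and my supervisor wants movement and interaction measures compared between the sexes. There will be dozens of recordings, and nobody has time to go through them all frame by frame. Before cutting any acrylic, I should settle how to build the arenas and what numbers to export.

The decision that matters most is the floor-to-lid distance, and I'm choosing 3 mm for everyone. A tighter gap would cut overlaps, but at 2 mm I should expect more crooked paths, more movement in the middle and fewer interaction partners. Females, being bigger, are probably more cramped, and their locomotion shifts more. I could mistake that for biology. Splitting the difference at 2.5 mm would only be a guess.

Do I even need perfect identities? With one sex, genotype and treatment per arena, a swap just trades track segments between flies that enter the same average. I'll export one mean per metric per video, then correct a handful of videos and see whether those means hold. Mixed groups or questions about individuals would need full correction.

I also want separate edge and centre values, since a central change can vanish in the total. The boundary goes where the occupancy peak along the wall ends. Fly number stays fixed, and the lighting stays even and visible.

The height guidance is narrow and doesn't prove 3 mm harmless. If our stock runs large, I'll try both sexes at two heights first.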